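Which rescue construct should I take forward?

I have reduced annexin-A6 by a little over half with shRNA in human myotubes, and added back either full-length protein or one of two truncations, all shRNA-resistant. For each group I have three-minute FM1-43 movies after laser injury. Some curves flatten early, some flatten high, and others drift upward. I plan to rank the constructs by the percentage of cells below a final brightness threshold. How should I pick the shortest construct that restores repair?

Hold off on ranking them. With incomplete depletion, as many as half of the curves may show neither clear resealing nor clear failure, probably because cells retain different amounts of protein. A slowly brightening cell can pass your threshold and die afterward, making an inactive truncation look useful. Repeat the experiment and rank by what becomes of each cell.

1. Check fusion, which annexin depletion can block. If it suffers, add the shRNA about eight hours into differentiation. Measure depletion in myotubes by immunofluorescence, since a blot includes unfused cells.
2. Plate all groups, including scrambled and knockdown-only controls, on gridded glass. Photograph the fields, note their codes, and number the targets and some neighbors you will leave unwounded.
3. Wound the targets one after another in 2 mM calcium, over about one square micrometer, at a dose most controls survive.
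4. Image every one to two seconds for a few minutes. Controls should level off near 80 seconds. Use controls with and without calcium to define low plateaus as repaired and large continuing rises as unrepaired. Leave the rest undetermined.
5. Photograph the fields an hour after wounding and mark every numbered cell attached or missing. Never discard a missing cell, because its disappearance is your result.
6. Divide missing wounded cells by all wounded cells, aiming for about 100 per group over five independent experiments. Show the dye categories too.

Choose the shortest construct that consistently brings loss near the scrambled level, provided full-length protein does so, which also confirms specificity.

Other labs report mixed results, so check that loss means failed repair in your hands. Unwounded neighbors should stay put, remaining cells should be alive by viability dye, and clearly unrepaired traces should predict disappearance. The count is unsuitable if knockdown weakens adhesion or dead cells stay stuck, and it will miss repair that is slow but successful.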